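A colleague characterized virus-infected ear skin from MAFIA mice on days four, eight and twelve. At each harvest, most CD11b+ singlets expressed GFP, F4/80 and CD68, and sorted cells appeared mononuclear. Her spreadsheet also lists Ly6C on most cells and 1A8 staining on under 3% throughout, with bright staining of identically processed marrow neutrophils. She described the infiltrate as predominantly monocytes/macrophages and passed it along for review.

Her description is sound. This combination of markers and morphology misleads when skin contains a substantial Ly6G+ population, which can resemble macrophages and become dominant late in infection. Clone 1A8 detects Ly6G, and her working stain shows that such cells stayed rare well into the second week. They are far too few to explain an infiltrate in which most cells carry macrophage markers. The usual interpretation therefore holds, and she can submit the description as written without further experiments.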